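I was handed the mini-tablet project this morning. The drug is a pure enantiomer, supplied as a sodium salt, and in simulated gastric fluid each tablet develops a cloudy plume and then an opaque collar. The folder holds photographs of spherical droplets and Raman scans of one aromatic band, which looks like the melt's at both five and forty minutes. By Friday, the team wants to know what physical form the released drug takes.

What do those scans actually exclude? They speak against our reference crystal, but I have no reference for polymorphs nobody has isolated. One could share the melt's band and grow inside the droplets, leaving them spherical. My folder would look the same either way.

I therefore need a measurement that responds to a lattice. Enantiopure crystals lack an inversion center, so second harmonic imaging suits this drug. I'll take tablet surface, plume and collar separately, starting at first clouding and continuing past forty minutes, and image them wet without delay. A liquid plume wouldn't tell me about the collar. I'll note pH as well, in case neutralization redissolves anything.

Any signal must be a narrow peak at half the excitation wavelength, or it could be fluorescence. The salt might light up too, so I need a Raman overlay. Dark areas get another look with the polarization rotated.

I'll call a sample amorphous only if it shows no order and its whole spectrum has the melt's broad bands. Suspected polymorphs go to powder diffraction from repeated runs, with a warning that drying could change them.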